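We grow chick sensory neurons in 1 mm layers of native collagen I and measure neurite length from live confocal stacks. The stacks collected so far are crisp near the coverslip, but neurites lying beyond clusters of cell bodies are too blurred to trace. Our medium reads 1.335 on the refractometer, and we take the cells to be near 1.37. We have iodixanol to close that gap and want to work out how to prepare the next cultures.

The procedure follows from how the image and the gel each form.

Light bends wherever refractive index changes, so every cell distorts the view behind it. Iodixanol raises the medium's index approximately as n = 1.335 + 0.0016c, where c is percent w/v. Reaching 1.37 therefore requires c = 0.035/0.0016, or about 22%.

The gel exists because collagen molecules assemble into fibrils. Iodixanol inhibits that assembly, and as little as 3% can keep neutralized collagen liquid at 37°C. Gelling ability returns on removal, but the optics demand seven times that concentration. A single mixture cannot be expected to satisfy both requirements, so assembly has to come first.

1. Neutralize collagen on ice at 1x salt and add the neurons, with no iodixanol in either component.
2. Cast thinly and hold at 37°C for 30–60 minutes, until the layer is cloudy and stays put when tilted.
3. Cover it with isotonic medium containing 22% iodixanol. Diffusion time scales as thickness squared over diffusivity, giving an estimated hour for 1 mm and four hours for 2 mm.
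4. Because the gel's water dilutes the overlay, replace it two or three times, allowing it to equilibrate.
5. Refine the concentration by refractometry and the sharpness of deep neurites. Diffusion also runs outward, so retain iodixanol in the imaging bath.

This reasoning assumes that finished fibrils tolerate iodixanol, which is unverified. Test it with three cell-free gels: untreated, soaked after setting, and premixed. Since matching reduces cloudiness, judge them by tilting or rheometry. Failure of the premix alone implicates iodixanol. Confirm that the soaked gel lasts a whole session, then check neuron survival and outgrowth.

If iodixanol must be present during setting, the network needs covalent links, such as those in light-cured norbornene collagen with thiolated gelatin. That material may lack fibrils.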